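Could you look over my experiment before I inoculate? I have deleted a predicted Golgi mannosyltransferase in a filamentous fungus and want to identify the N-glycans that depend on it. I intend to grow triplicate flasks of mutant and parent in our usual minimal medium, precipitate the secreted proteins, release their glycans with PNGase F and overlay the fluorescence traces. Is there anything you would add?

A quick overlay could wrongly dismiss your gene, because the parent may not use it in that medium. *Aspergillus fumigatus*, for example, makes detectable Och1-dependent glycans in Sabouraud broth but not minimal medium. Your fungus may differ, so pilot several media, including those two. Use one batch of each and process uninoculated blanks. Add a constitutively expressed complement, then accept parental peaks that mutant and blank lack and complementation restores. Extra peaks in the complement alone indicate a working enzyme that your conditions probably leave uninduced, so keep trying media.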